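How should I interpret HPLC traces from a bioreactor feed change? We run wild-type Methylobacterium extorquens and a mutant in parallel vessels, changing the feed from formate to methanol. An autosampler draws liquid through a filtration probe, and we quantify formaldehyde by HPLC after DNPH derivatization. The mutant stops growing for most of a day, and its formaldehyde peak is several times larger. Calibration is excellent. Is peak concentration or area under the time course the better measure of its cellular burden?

Neither gives you that burden, because your probe excludes the cells. Filtrate formaldehyde rises when cells overflow, but also when they let metabolites escape too easily. A stalled mutant can release severalfold more with normal internal levels and viability, and better chromatography cannot separate those cases. You need to assay the cells too.

Rerun both vessels with enough biomass at the switch, for which an OD600 around 0.2 is suitable. Keep lanthanides equal, since they can reduce internal peaks to about a third. Withdraw over 5 mL of whole culture, bypassing the probe, every two to three hours until growth resumes. Start early, because the internal peak may lead your HPLC peak by hours. Record OD600 and plate for viable counts each time.

Pellet 5 mL promptly at 16,000 × g and take off all the liquid for formaldehyde and formate measurements. Suspend the cells in a small, known volume of 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl, chosen in a pilot to put wild type well above blank. Give them five one-minute rounds of bead-beating, each followed by two minutes on ice, then clarify by centrifugation.

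In three wells, mix 50 µL lysate with 50 µL of 34 mM Purpald in NaOH. After 20 minutes, add a constant volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards.

Internal concentration equals lysate concentration × suspension volume ÷ (harvested cell number × mean cell volume). Estimate cell size microscopically, test spike recovery, and gauge carryover as residual liquid volume × external concentration.

Compare against your own wild type, which also spikes transiently. Higher internal levels with dying cells support toxicity, particularly if methanol uptake pauses. Ordinary levels and stable counts, with abundant formaldehyde and formate outside, point toward carbon loss. Both readings are correlational and derive from few mutants, so avoid fixed cutoffs.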